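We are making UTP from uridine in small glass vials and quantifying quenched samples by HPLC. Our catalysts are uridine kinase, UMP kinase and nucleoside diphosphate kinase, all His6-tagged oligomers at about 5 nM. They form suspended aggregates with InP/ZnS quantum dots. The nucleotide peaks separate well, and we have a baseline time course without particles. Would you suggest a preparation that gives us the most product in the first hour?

Most people would make an enzyme master mix and add the dots last, but that gives up control over how the aggregates grow. His tags attach quickly and rarely let go, so proteins probably keep the neighbors they first land beside. Building along the pathway generally yields more flux than a master mix, and building against it yields less.

For vial A, add uridine kinase to buffered dots, swirl gently and wait 10 minutes. Do likewise with UMP kinase, and finish with nucleoside diphosphate kinase.

For vial B, keep that order but precede each kinase with one third of the dots, leaving 10 minutes between all additions. This may be faster still, presumably because more enzyme gets incorporated.

Make vial C from a master mix and vial D without particles. Prepare three of each, with equal enzyme concentrations and the same final incubation, before adding uridine, ATP and magnesium. Leave them unstirred and sample early, when the benefit should be clearest. Findings differ among groups, so adopt whichever your chromatograms favor.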